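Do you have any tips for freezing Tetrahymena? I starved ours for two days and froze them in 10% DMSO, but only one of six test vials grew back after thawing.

My best bet is that you're losing cells during cooling or thawing, since two days of starvation and 10% DMSO are standard. Survival is low even in good freezes, so small losses matter. I'd check these in order:

1. Thaw quickly. Move vials straight from nitrogen to a 42°C bath, add about 1 mL of prewarmed 10 mM Tris (pH 7.5) after 15 seconds, and transfer into 10 mL of 30°C medium with antibiotics as soon as the ice melts.
2. Cool at about 1°C per minute in an isopropanol container at -80°C overnight, then move to liquid nitrogen. Tetrahymena stores poorly at -80°C.
3. Freeze plenty of cells. Starve 100 mL of log-phase culture in Tris at about 200,000 cells/mL and 30°C, in a shallow layer. Concentrate to 1 mL, removing the supernatant promptly before they swim out of the pellet.
4. Dilute fresh DMSO beforehand, because it heats on mixing. Add 4 mL of 10% DMSO in Tris for 8% final, aliquot 0.3 mL per vial, and allow 30 minutes at room temperature.

To locate the loss, check swimming after starvation, after DMSO and a few hours after thawing. Give cultures a week before discarding them, and maintain stock tubes until two test vials recover. If problems persist, ask the Tetrahymena Stock Center about banking the strain.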